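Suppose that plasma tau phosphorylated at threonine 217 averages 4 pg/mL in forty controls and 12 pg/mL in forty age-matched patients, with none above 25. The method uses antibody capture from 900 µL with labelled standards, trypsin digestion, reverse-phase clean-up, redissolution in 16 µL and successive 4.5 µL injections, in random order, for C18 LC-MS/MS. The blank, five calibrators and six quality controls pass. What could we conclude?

Antibody capture concentrates the scarce tau, trypsin releases the peptide containing threonine 217, and the instrument measures its phosphorylated form against a labelled standard. That ratio corrects for variation in clean-up, injection and ionisation, while the calibrators convert it to concentration.

Because every sample passes through the same injector and column, we might wonder whether peptide left from one injection inflates the next. This matters when a very concentrated sample precedes a very dilute one, but here the highest is only about six times the control mean. Carryover on a properly washed system is usually well below roughly 1%. Even a full 1% from a 25 pg/mL sample would add just 0.25 pg/mL, against a group difference of 8 pg/mL. Random injection order also gives both groups the same mix of preceding samples, so carryover could not create the separation. The passing blank and quality controls are consistent with a clean run.

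We can conclude that mean plasma tau phosphorylated at threonine 217 is about three times as high in these patients as in age-matched controls, at 12 versus 4 pg/mL. With forty people per group and all values at or below 25 pg/mL, that difference is well beyond what sampling variation would plausibly produce. We would report it with a confidence interval calculated from the individual values.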